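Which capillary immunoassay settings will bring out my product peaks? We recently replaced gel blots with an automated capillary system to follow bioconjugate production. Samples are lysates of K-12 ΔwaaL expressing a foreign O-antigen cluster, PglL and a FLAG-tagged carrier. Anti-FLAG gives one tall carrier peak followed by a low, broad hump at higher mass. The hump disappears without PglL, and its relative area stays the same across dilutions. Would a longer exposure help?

A longer exposure risks saturating the tall peak. Since the proportions survive dilution, you probably have little conjugate. Verify the hump with glycan-specific serum, subtract the baseline, and calculate conversion as hump area divided by the sum of hump and bare-carrier areas.

If that confirms poor conversion, consider the strain. K-12 ΔwaaL looks like a blank background because it produces no O-antigen, but most of its native cluster is still there and can impede foreign glycosylation. Other systems reach high conversion with it intact, which is why you measure first.

Try knocking out the wbbH-wbbL block while retaining initiation and precursor genes such as wecA. Give the old and new hosts identical plasmids and induction, and load them in the same run. Also assay sugar in purified conjugate per litre of culture, since reduced carrier expression alone can improve the area ratio.

In a responsive system, conversion can go from around a tenth to most of the carrier. How widely this applies is unknown, and a pathway that borrows a deleted enzyme could get worse.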